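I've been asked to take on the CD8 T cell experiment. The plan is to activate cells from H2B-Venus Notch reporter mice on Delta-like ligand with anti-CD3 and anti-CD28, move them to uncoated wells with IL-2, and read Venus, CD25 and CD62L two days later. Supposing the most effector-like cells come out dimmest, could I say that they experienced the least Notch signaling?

The groups I'd compare are defined by how far they have transformed, while my measure of their past is a protein that must survive the transformation. Such a leftover reflects how much was made, how often it was shared between daughters, and how fast each state destroys it. Effectors could be dim through either of the last two, and I would wrongly decide that weak Notch signaling favors their fate.

Would matching divisions suffice? It doesn't in B cells, where this reporter is more than a dilution record. Those closer to becoming plasma cells are more often Venus-low at the same division count. About half of marginal zone cells even begin dim, with Hes1 high, and seem the readier to differentiate. The mechanism is open, and T cells need their own test.

I'll sort bright and dim cells as they leave the ligand, measure Hes1 and Dtx1 in both, and culture them apart with a far-red division dye. For each phenotype, I'll compare background-subtracted Venus with its starting value halved per division, omitting generations predicted to reach background. If effectors fall short, I can't read their dimness as weak signaling.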